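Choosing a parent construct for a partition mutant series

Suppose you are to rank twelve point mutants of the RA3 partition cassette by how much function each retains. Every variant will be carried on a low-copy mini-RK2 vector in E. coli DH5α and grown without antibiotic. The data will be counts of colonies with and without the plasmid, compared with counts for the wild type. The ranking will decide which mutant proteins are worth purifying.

The ranking depends on a clear gap between wild type and empty vector, so build that gap into the parent before making mutants.

1. Put lacIq on the backbone and a symmetric lac operator on each side of the complete cassette. This matters most. Without lacIq, the operator-flanked wild type is lost about as fast as the empty vector, so a harmless mutation would look like a ruinous one. Expect lacIq to lift retention at 20 generations from about a tenth to roughly two thirds, probably because bound LacI keeps ParB from spreading into vector genes and silencing them.

2. Keep the origin, replication genes, marker and xylE reporter outside the operators, and use medium without IPTG. This arrangement is known to work.

3. Use a backbone that is lost quickly, because ordinary mini-RK2 can be almost completely stable in DH5α. Combine a weakened trfA promoter with RK2 korA and korB, without incC, in a trimmed vector. The promoter change alone is insufficient.

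4. Include the matching empty vector, also carrying lacIq, in every run. Confirm its rapid loss, since it defines zero activity.

5. Grow starters under selection, remove the antibiotic, and plate on nonselective agar at 0, 20 and 40 generations. The first sample shows whether the cultures began on equal terms.

6. Spray the colonies with 10 mM catechol and divide the number that turn yellow by the total. This gives the same retention as replica plating in less time.

7. Make all twelve mutations in this parent, so that backbone differences cannot affect their order. Rank them by where their retention falls relative to the empty vector and wild type from the same run, and choose proteins for purification from that ranking.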